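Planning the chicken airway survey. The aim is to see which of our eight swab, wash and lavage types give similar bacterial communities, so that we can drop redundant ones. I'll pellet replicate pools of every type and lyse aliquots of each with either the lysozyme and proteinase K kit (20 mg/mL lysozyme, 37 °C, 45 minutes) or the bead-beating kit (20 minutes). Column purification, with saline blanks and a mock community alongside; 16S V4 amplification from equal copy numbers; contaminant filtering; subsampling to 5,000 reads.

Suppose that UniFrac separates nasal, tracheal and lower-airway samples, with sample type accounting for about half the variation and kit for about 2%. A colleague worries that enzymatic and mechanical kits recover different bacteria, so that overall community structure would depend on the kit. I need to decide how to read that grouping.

The lysis step is where these kits could differ. Lysozyme works poorly on some Gram-positive walls, notably those of staphylococci, which are common in chicken airways, whereas beads break them more evenly. Some taxa may well shift in abundance between kits. For that to explain the grouping, though, kit would have to be tied to sample type, or its effect would have to rival the differences between sites.

Neither applies here. Aliquots of every pool go through both kits, so extraction method cannot masquerade as anatomy. The design also measures my colleague's concern directly: kit accounts for about 2% of the variation against about 50% for sample type, a roughly 25-fold difference. Even a statistically significant kit term of that size would leave the broad pattern intact. These are very different lysis methods, so a grouping that holds across both is unlikely to be a product of either. The mock community will show which organisms each kit under-recovers, which is useful for reporting individual taxa, and the blanks and contaminant filtering cover reagent background in the low-biomass samples.

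I will read the nasal, tracheal and lower-airway groups as real differences in bacterial community between the sampled regions. All three need to stay in the survey, since none can stand in for another. Redundancy lies within the groups: where two sample types differ by about as much as replicate pools of one type do, I can keep whichever is easier to collect, is less invasive and gives more reliable bacterial DNA yields. Any type that sits consistently apart from the rest of its group stays in.

Either kit will serve for comparing overall community structure. I will choose one on yield, cost and handling time, and use it throughout the main survey with the reduced set of sample types.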